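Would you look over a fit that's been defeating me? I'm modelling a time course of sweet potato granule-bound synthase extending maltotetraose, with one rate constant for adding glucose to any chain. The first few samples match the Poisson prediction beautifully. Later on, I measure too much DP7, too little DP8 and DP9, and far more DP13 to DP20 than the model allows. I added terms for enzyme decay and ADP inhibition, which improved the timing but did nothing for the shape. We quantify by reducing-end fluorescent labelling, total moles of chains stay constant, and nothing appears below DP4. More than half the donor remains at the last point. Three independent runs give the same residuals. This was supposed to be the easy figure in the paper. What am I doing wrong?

Probably only the single rate constant is wrong. Granule-bound synthase can change behaviour abruptly with length, and your residuals suggest that chains extend slowly up to DP7, then faster or processively from about DP8. Decay and ADP inhibition slow all chains equally, so they can only rescale time, leaving the shape Poisson.

Measure initial rates on equimolar, subsaturating DP4 to DP8, and longer if available. Use those constants globally across all time points, holding the rate constant beyond your longest acceptor, then varying that assumption. If the tail is still underpredicted, give longer chains a probability of adding again before release, trying the switch at DP7, DP8 and DP9. Fitting against mean glucose added per chain removes the need for your timing terms.

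Both mechanisms may fit, so before claiming processivity, give the enzyme a large excess of DP8, with DP4 in parallel, and sample at several low conversions. Modest processivity still gives mostly DP9, so extrapolate the fraction of products with multiple additions to zero conversion. A positive intercept supports processivity. Keep the Poisson curve in the figure for comparison.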